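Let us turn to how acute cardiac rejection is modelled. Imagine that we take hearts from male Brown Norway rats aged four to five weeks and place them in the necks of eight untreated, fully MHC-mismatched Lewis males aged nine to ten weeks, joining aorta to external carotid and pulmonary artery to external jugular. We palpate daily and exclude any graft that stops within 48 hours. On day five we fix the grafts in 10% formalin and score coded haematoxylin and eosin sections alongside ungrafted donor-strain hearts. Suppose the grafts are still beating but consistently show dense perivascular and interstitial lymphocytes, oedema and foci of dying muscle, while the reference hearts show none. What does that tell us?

Let's start with what the stain shows us: which kinds of cell are present, where they sit and whether the muscle is dying. It doesn't show what the lymphocytes recognise. Our reference hearts were never made ischaemic, handled or reperfused, so they differ from the grafts in surgery as well as in exposure to a foreign immune system. Could the operation alone produce this picture?

We can imagine the same graft with no alloimmune response. Ischaemia and reperfusion would cause some oedema and patchy necrosis, with neutrophils arriving in the first day or two. By day five we would expect macrophages and early granulation tissue around the damaged patches, the sutures and the outer surface, with a scattering of lymphocytes. Most of the myocardium in a beating graft would be fairly quiet. Excluding early failures also removes the worst technical injuries, though not the milder ones.

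To mislead us, surgery would have to produce dense lymphocytic cuffs and interstitial infiltrates consistently across functioning grafts. That is far beyond its usual effect, and the wrong dominant cell type. By contrast, a full MHC mismatch without immunosuppression should produce just this pattern, and five days is enough for T cells to be primed and enter the heart. Continued beating is no contradiction, because palpation only tells us that some muscle still contracts, and these grafts usually stop at roughly six to eight days.

So we have the expected picture of acute cellular rejection with myocyte damage, caught before graft failure, and the model is working. Surgery may contribute some of the oedema and necrosis. We would need isografts to measure that share, or to attribute subtler molecular changes to rejection, but the histological diagnosis stands without them.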